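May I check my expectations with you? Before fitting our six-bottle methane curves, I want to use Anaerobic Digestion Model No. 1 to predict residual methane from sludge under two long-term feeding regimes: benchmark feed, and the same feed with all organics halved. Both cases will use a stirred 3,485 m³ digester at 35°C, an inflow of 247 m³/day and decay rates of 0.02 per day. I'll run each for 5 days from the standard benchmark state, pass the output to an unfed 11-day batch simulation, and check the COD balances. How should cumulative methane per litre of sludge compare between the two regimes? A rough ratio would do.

I'll start with where residual methane comes from: leftover substrate and decaying biomass. After long-term feeding at half strength, biomass and degradable particulates should roughly halve, while soluble intermediates fall less. That suggests a ratio a little above 0.5.

But does five days get me there? The retention time is 3,485/247, or about 14 days, so only 30% of the contents are replaced. Biomass adjusts at roughly dilution plus decay, 0.071 + 0.02 = 0.091 per day. After five days, about 63% of its adjustment is still to come, leaving it near 82% of the benchmark level when it should end up near 50%.

I need to know whether that matters for the batch. Leftover substrate adjusts within hours to days, so that contribution will mostly have fallen already. However, about a fifth of the biomass decays over 11 days, and I'd roughly estimate that this supplies a third to a half of the residual methane. That sizeable share will still largely reflect the old feed. The COD balances won't warn me, because a transient simulation conserves COD just as well as a steady one.

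As written, I'd expect the half-feed sludge to give roughly 0.65–0.7 times the benchmark methane per litre, understating the long-term difference, for which I'd expect roughly 0.5–0.55. I would run both regimes for at least 100 days, confirm that biomass, ammonia and gas production have stopped drifting, and only then pass those states to the batch simulation.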